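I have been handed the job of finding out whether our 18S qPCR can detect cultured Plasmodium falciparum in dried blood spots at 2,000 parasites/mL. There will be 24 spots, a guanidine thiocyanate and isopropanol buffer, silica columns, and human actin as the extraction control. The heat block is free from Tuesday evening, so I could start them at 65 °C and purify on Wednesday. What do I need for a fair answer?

Tuesday night would cost me the answer. At this density, overnight heating in that buffer leaves the parasite undetectable while actin gets stronger, so I would trust the negatives and blame the assay. The cause is unsettled, but short lysis avoids the loss regardless. I need 3 M guanidine thiocyanate with 16.7% isopropanol, one hour at 65 °C, and immediate purification. Each batch also needs a known low-density positive spot and a blank, and negatives count only if that positive amplifies. I will keep the spots dry and do everything on Wednesday.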